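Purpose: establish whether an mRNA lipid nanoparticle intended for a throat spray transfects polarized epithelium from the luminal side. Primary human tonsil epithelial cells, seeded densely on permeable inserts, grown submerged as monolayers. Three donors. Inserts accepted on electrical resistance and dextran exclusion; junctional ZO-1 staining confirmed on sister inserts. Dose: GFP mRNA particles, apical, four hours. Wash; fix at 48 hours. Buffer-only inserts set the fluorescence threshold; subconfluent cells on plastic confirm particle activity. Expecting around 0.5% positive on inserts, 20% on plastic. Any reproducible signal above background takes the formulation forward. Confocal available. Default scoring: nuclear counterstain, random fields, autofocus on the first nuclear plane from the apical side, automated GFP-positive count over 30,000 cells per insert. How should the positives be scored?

At 0.5%, we're expecting about 150 green cells among 30,000, so counting precision is fine. Buffer-only inserts deal with autofluorescence, and the plastic cultures show that the particles work. A convincingly green cell has therefore probably translated the mRNA. But which cells could a particle reach?

It lands on the apical side and may enter a polarized cell through its luminal membrane, which is the event you want. It could also meet a cell sitting on top of the sheet. These cells were seeded densely, and tonsil epithelium naturally stratifies, so there may be piled-up or partly extruded cells above the junctions. Or it could reach a small gap or the insert rim, where basolateral membrane is exposed.

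Would the barrier checks exclude those? Resistance and dextran rule out substantial leaks, but they average over the insert, and a cell lying on a sealed sheet needn't affect either. ZO-1 on sister inserts can't tell us about the particular cells that turn green. And if unpolarized cells transfect like those on plastic, at 20%, they need only make up 2.5% of the counted population to supply your entire expected signal. That could easily repeat across three donors.

Now the microscope focuses on the first nuclei it meets from above. Wherever there's an overlying cell, it will favour that one and may miss the sheet beneath. So the default could enrich for the wrong cells, and any reproducible signal advances the formulation. We need to see where each positive sits, which is manageable for 150 cells.

I'd stain ZO-1 on the dosed inserts themselves, find GFP candidates automatically through the full culture depth, and classify each in a confocal z-stack. Count a cell only if it lies within the intact monolayer, reaches the lumen and shares a continuous apical ZO-1 ring with its neighbours. Tally overlying, rim and gap-adjacent positives separately. Take the formulation forward if the junction-integrated positives exceed identically scored buffer controls across the three donors.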